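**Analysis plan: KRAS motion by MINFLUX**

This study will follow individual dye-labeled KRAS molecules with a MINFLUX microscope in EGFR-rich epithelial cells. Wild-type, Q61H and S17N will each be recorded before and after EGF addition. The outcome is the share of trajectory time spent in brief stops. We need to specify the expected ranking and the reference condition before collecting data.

We will first track the activator SOS1 and the effector BRAF under matching stimulation, because binding any slow partner can stop KRAS. Predicted trapping will be roughly Σ pᵢfᵢ, summing each free or bound state's time share multiplied by its trapped fraction.

Ranking by activity overlooks that inactive S17N holds SOS1, which EGF can leave about twice as trapped as BRAF. S17N may therefore exceed both Q61H and wild-type, so receptor-inhibited wild-type will be our reference. Because evidence across laboratories is mixed, we will test this explanation by depleting SOS1.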